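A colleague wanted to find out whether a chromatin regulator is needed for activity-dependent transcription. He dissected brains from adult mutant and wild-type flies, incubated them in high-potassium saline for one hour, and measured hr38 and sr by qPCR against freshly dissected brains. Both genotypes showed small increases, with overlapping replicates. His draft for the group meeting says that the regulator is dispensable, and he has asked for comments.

Repeat the experiment with the harvest moved to 90 minutes before drawing any conclusion. An hour is enough after optogenetic or thermogenetic stimulation, but the response of dissected fly brains to KCl develops later. Even wild-type hr38 shifts by only a cycle or so at that point, and sr by about half a cycle. With such a weak positive control, a substantial defect could go unnoticed.

Use 85–90 mM KCl, lower the NaCl to compensate, and leave the brains in it until the moment of lysis. Add a 90-minute normal-saline group for each genotype. The fresh brains should stay in the design, but alone they cannot distinguish potassium effects from the stress of sitting in a dish.

Confirm that wild-type hr38 clearly exceeds its saline control, and only then test whether induction differs in the mutant. Support for the exact time is modest, so spare wild-type brains would be well spent on a 60-, 90- and 120-minute series. For now, the draft should call the result inconclusive.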